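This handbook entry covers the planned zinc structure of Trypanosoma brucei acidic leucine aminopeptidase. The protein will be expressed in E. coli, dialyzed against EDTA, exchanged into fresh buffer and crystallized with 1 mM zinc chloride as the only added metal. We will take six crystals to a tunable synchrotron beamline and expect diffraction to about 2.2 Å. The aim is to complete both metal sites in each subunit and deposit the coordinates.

Identify the metal before building it. Prepared this way, this enzyme can hold what is most likely manganese at both sites. Zinc and manganese both give anomalous peaks near 1 Å, so a routine map will not expose the error.

1. **Record X-ray fluorescence from the crystal and a blank loop of surrounding solution.** Excite at 0.98 Å so that zinc can fluoresce. Look for manganese at 5.90 keV, zinc at 8.64 keV and any other transition metal.
2. **Decide whether more data are needed.** If zinc exceeds the blank and no other transition metal appears, model it wherever there is a strong anomalous peak and suitable geometry. Otherwise continue, because a spectrum cannot assign elements to sites.
3. **Collect at 0.98 and 1.305 Å from the same crystal.** These wavelengths straddle the zinc edge at 1.283 Å.
4. **Calculate both anomalous difference maps.** Keep Friedel mates separate to preserve the signal. Use refined model phases and one resolution cutoff so that the maps are comparable.
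5. **Compare each site.** At the longer wavelength, expect zinc to drop to about a fifth and manganese to rise by about half. An intermediate change may indicate a mixture.
6. **Use visible sulfur peaks if data quality differs.** Sulfur also rises, so manganese stays level against it while zinc collapses.
7. **Name the element from the spectrum.** A rising peak excludes zinc as the main occupant, but iron, cobalt, nickel and copper rise too. If several candidates remain, collect across their edges, which for manganese means 1.896 Å.

Do not substitute harsher chelation for these steps. Whether the manganese is carried over from the host or picked up later from reagents is not established, so more EDTA may not help.

Leave sites without metal density empty, and make no claim about the physiological cofactor from these data. Deposit the element that the spectrum and maps jointly support, or mark the assignment provisional if you lack them.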